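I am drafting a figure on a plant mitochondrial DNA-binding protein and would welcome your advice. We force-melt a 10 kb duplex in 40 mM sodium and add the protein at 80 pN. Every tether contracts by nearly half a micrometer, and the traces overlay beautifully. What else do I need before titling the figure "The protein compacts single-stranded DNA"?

Repeat the measurement on a true single strand. Anchor both beads to one strand, digest its partner with exonuclease, and match force, buffer and protein occupancy.

Your melted duplex probably retains a slack second strand. A protein linking the two would split the load, shortening the tether without compacting either. Calculate that effect from bare single-strand extensions: x(80 pN) − x(40 pN) is about 0.05 nm/nt, or your half micrometer. This match suggests coupling without proving it. Claim only the compaction that survives on the single strand, and test lower forces too.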